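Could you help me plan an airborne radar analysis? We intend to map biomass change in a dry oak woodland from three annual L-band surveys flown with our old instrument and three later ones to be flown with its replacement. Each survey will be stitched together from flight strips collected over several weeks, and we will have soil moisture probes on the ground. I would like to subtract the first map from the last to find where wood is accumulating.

Check the strip boundaries and the instrument change first. In ALOS and ALOS-2 mosaics of southern African woodland, path stripes and sensor offsets can mimic biomass change, and experience is that moisture does not fully explain the offsets. Your aircraft data may behave differently, but they warrant the same scrutiny.

Choose stable stands away from wetlands and steep slopes. Cross-calibrate the instruments on some and reserve the rest for testing. Calibration will absorb any real average growth in the stands you use.

For all nine early–late pairs, calculate annual percentage change in linear power. Using windows spanning several flight strips, mask strip segments whose change is repeatedly extreme. Average each period with years weighted by their surviving pairs, convert to biomass, and divide the difference by the similarly weighted interval.

Even for the satellite mosaics, this screening is workable without being shown to be superior. Compare it with plain averaging, and try a moisture correction from your probes. Use the version that best suppresses seams and false change in the reserved stands while preserving known clearings.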